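A hasty reader would count four bands on a PCR gel as four splice variants. Yet two variants differing by a large internal segment can supply all four. Late in amplification, long strands pair with short ones, and the looped hybrids can run above both true products.

An inventory of transfer RNA can also mislead. When the RNA is digested for mass spectrometry, certain heavily modified uridines emerge partly as an unidentified heavier substance, probably formed during cleavage. Counting only the expected nucleoside gives too low a total.

The mechanisms differ, but both procedures divert real material into forms that the sample never contained.

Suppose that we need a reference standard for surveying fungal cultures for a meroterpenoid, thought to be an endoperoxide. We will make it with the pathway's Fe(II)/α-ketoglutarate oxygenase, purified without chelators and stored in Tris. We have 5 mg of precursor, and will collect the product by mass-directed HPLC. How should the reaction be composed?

The reaction mixture, like the PCR or the digest, has access to the product before we do. The vulnerable part is the peroxide bond, and the likely agent is the customary 50–100 µM Fe(II), far more than the enzyme binds. Free iron probably opens that bond and starts a rearrangement. Unlike the heavier uridine product, the resulting isomer has exactly the expected mass. We could bottle it as our standard, then score productive cultures as negative because their peak elutes elsewhere.

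The evidence comes from one enzyme, but the precaution is cheap. Begin with no added iron, relying on the metal that copurifies. Incubate 10 µM enzyme with 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate at pH 7.5 and 30 °C for 2.5 hours. Add 100 µM FeSO₄ only to a small parallel reaction, and quench both without acid. If iron substitutes a new peak of equal mass, make the standard without the supplement.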